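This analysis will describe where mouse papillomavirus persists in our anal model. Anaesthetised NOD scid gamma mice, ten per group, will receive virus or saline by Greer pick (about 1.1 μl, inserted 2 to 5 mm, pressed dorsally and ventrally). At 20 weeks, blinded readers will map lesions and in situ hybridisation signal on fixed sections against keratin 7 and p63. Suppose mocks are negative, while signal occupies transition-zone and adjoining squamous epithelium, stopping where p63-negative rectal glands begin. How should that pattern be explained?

I'll follow the virus from the pick. It needs an abrasion to reach basal cells, so could the map simply show where I pressed? The mouse anal canal is very short, and insertion to 2 to 5 mm, with fluid spreading over the mucosa, should expose rectal glands as well as squamous tissue. Placement could explain dorsal or ventral patches, but it would need nearly cellular precision to stop infection at the p63 boundary in each animal.

Next, the genome has to persist for 20 weeks. Papillomaviruses are maintained in long-lived basal keratinocytes and amplify as their descendants stratify. The p63-positive transition zone and adjoining squamous epithelium provide that programme. Rectal glands lack it and shed most of their cells within days. Selective immune clearance is an unlikely explanation in these severely immunodeficient mice, and both tissues undergo fixation and hybridisation together, with negative mocks supporting specificity.

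I would explain the pattern as tropism for p63-positive, squamous-type epithelium, including the keratin 7-positive transition zone, with no detectable persistence in rectal glands. Wounding provides entry, while cell type sets the boundary. The map does not establish which of the two positive regions was infected first or is more susceptible.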